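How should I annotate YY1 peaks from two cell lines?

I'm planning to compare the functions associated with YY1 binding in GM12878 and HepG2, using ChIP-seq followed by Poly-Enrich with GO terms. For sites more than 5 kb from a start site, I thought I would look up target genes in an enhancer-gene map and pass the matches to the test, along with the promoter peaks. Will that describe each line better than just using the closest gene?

Many distal peaks have no catalogued link, so your lookup would silently lose them. In this analysis, maps do significantly better than closest-gene assignment only when those leftovers go to the closest gene. That raises sensitivity, although it doesn't confirm those genes as targets. Once you do this, stretching enhancers to 1 kb for extra matches hurts much more often than it helps.

Treat both lines identically. Keep the original enhancer boundaries, use supported links first, and give all remaining peaks, including promoter peaks, to the gene with the nearest start site.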